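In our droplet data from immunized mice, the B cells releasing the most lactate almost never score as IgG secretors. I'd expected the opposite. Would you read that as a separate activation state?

Possibly, but I'd first suspect that those cells are losing their IgG signal. With an enzymatic lactate mix present, some live mouse B cells destroy Alexa Fluor 647 fluorescence throughout their droplet, probably by oxidation. They tend to release more lactate, so this could create your pattern. Other dyes and kits may be unaffected.

In your existing data, plot whole-droplet intensity in the IgG channel, since the bead-to-droplet ratio can hide dye loss. Look for high-lactate droplets that fade while empty neighbours stay flat. Then run one cell sample with and without the lactate reagents. If fading depends on the kit, record those cells' IgG as unmeasurable rather than zero, and take population IgG results from the kit-free run, because simply discarding them biases the sample.

Also make cell-free droplets with a fixed, moderate IgG concentration and lactate ranging from zero to beyond your highest cellular value. If the bead signal falls as lactate rises, correct for spectral overlap or reduce the probe and enzyme concentrations. Passing this test doesn't exclude fading, which needs cells.

Look at the images and full traces of about 50 high-lactate droplets. An early bead signal that falls while total fluorescence holds suggests the hook effect, where very strong secretors saturate the assay and can score as negative. Scoring on the peak or early slope recovers them. Exclude doublets and dying cells, and compare cell sizes, since larger cells may simply make more lactate.

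If the pattern survives, they may well be activated blasts, which increase glycolysis while releasing little antibody, whereas plasma cells rely heavily on respiration and divert much of their glucose into antibody glycosylation. They could also include IgM plasmablasts, especially in the first week after immunization, or contaminating myeloid cells.

Sort CD138-high TACI-positive antibody-secreting cells, GL7-positive Fas-positive germinal centre cells, CD69-positive or CD86-high activated cells and naive B cells, then run each separately. If sorting costs too much viability, prestain with one marker at a time in a spare channel. Add a run with anti-IgM detection, and include an unimmunized mouse.

I'd call it a distinct state if high-lactate cells with stable dye map to a consistent phenotype across at least three or four mice. Until then, describe them as high-lactate cells without detectable IgG secretion.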